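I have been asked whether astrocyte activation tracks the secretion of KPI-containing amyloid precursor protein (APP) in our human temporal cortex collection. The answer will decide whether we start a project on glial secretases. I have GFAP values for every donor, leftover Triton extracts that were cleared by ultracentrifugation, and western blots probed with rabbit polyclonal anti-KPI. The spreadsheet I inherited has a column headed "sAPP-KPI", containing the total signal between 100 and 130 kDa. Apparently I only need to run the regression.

Triton keeps full-length APP in the supernatant, however hard it is spun, so that column cannot stand for secretion. Cleavage removes only 5–10 kDa, too little to distinguish the forms reliably.

The sum may also include a band near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise, possibly immature APP or APLP2. If it varies with gliosis, it could create my correlation. It is known from only one antiserum and limited cortical material, so I need to check ours.

I will run pooled extract on a 7.5% gel and co-probe with anti-KPI and mouse cleavage-specific anti-sAPPα in separate channels, with anti-sAPPβ in parallel lanes. Then, blind to GFAP, I will remeasure only the KPI band overlapping the upper sAPPα band, ending a fixed-size box at the dip above 100 kDa. The lower band gets its own column.

My normalised values will be labelled "APP-KPI immunoreactivity". For the secretase decision, I will regress each cleavage-specific antibody's upper band against GFAP. Even a convincing association will not prove that astrocytes made the protein.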